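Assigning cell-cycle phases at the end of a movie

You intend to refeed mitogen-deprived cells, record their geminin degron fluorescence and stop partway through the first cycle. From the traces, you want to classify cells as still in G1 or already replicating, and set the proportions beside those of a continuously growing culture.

Only one of these cultures is emerging from quiescence, and that can change what a newly positive nucleus means. In starved and released MCF10A cells, median EdU becomes detectable about an hour after reporter onset, while in cycling cells the two roughly coincide. Counting every positive nucleus as replicating then includes cells without detectable synthesis. For other lines, the lag is not established, so test yours.

To test it, record both cultures in parallel with a common definition of onset. Stop during S-phase entry with an EdU pulse (10 μM, 15 minutes), then fix, stain and map the cells onto their traces. Plot median EdU against binned time since onset, using more than 50 cells per bin. Apply the same background criterion to both curves and look for agreement between replicates.

Do not move EdU-negative cells just past onset into G1. They may not have started, or they may be replicating too slowly to detect.

Keep the usual phase labels if both curves rise at onset. If either lags, or you cannot test, classify cells as before or after APC/C-Cdh1 inactivation.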